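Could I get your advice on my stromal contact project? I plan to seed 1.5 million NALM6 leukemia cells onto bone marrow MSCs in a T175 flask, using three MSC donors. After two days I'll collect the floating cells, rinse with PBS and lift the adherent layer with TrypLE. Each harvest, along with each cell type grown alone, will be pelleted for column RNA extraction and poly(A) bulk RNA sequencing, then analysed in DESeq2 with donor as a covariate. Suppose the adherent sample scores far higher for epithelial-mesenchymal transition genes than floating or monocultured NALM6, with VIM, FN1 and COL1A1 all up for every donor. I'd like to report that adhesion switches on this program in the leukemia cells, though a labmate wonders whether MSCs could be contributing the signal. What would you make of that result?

At first glance, it looks as though adhesion turns on a mesenchymal program, reproducibly across donors. But what is in that pellet? TrypLE lifts the MSCs along with the attached NALM6, and nothing separates them before extraction. A T175 can hold a few million MSCs, each with considerably more RNA than a small lymphoblast, so much or most of that library could be stromal.

VIM, FN1 and COL1A1 are abundant MSC transcripts, and NALM6 makes very little of the last two. Even a few percent of stromal RNA would give large fold changes. Every donor would do this, so the donor covariate won't help, and the MSC-only samples can't reliably reveal a small leukemic contribution beneath that background.

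I'd sort live, single CD19-positive, CD90-negative cells, process the floating and monocultured NALM6 identically, and check for residual stromal transcripts.

Your labmate's explanation is much the likelier one. This result is expected from mixing alone, so you can't report it as induction in the leukemia cells.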